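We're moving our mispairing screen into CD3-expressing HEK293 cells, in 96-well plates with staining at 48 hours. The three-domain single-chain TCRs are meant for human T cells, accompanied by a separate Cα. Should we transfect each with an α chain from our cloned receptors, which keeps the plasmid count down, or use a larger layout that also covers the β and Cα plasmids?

The layouts differ in whether the interacting proteins have anywhere else to go. A protein with a single possible partner shows what it can bind, which may greatly exceed what it binds in a crowd. HEK293 cells make no TCR chains, so your smaller layout would probably exaggerate mispairing, as it does in TCR-negative T-cell lines, and cost you sound constructs.

Take the larger layout, and base rejection on what withstands both competitors. Compare Vβ staining after α alone and after α plus a full-length β of another Vβ family, which will show how large the exaggeration is in your cells. Once Cα is present, Vβ cannot identify mispairing. For those wells, use a CDR3α-silenced receptor, verified to reach the surface with Cα without binding multimer. Add its intact parental α and β, and score recovered multimer binding as Vα replacement.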